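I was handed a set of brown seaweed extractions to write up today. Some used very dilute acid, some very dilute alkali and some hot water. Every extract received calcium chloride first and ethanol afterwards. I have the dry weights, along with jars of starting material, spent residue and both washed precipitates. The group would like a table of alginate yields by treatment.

I should measure the sugars in every jar before labelling anything alginate. Calcium is unselective, and the gentlest treatments may give pellets richer in fucose than in mannuronic acid. Their weights could exaggerate yield severalfold, possibly tenfold or more, and scramble my ranking. That range is poorly established, so I need my own compositions.

I will hydrolyse portions in 72% sulfuric acid at 30 °C for an hour, then in 4% at 121 °C for another, including a known alginate to estimate recovery. Anion-exchange chromatography will give me both uronic acids, fucose and glucose, and I will determine ash separately.

My percentage yield is 100 × pellet mass × 0.907 × the recovery-corrected sum of mannuronic and guluronic acid fractions ÷ raw dry seaweed mass. I will repeat this for the ethanol solids, which may contain alginate that stayed dissolved. For each sugar, the two precipitates together should not exceed the starting amount minus the amount in the residue.

Until then, my column heading will be "CaCl₂-precipitated solids, alginate content undetermined".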